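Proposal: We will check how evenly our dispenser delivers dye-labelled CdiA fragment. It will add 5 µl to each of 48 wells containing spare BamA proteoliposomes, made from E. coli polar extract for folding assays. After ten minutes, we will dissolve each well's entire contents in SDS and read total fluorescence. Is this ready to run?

Review: I paused at vesicles designed for one activity being reused with a different substrate, since suitability need not carry over. Indeed, extract gives no detectable cleavage of the BamA-binding CdiA fragment, probably because CdiA must insert itself. A cleavage assay would call for DMPC.

For that to mislead you, however, the reading would have to depend on insertion or cleavage. You dissolve everything and remove nothing, so each well retains the dye delivered to it, whether the protein is intact, cut, free or bound.

Go ahead with the spare vesicles. Subtract a dye-free blank, stay within the reader's linear range, and report the coefficient of variation across wells.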